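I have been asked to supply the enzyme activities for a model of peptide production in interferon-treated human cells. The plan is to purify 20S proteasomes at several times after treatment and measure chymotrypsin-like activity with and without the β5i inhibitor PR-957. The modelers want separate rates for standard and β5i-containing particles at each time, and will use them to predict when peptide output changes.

Most people would start with the smallest dose that stops immunoproteasome. But purified β1–β2–β5i particles need more than that subtype does, and any in my samples might inflate the standard rate I hand over, shifting the model's predictions.

I need three titrations with my actual substrate: immunoproteasome, that intermediate and standard proteasome. If the small dose already stops the intermediate, I will keep it. Otherwise I will try going higher, with the onset of standard β5 inhibition as my ceiling. The time course waits until a dose passes both tests.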